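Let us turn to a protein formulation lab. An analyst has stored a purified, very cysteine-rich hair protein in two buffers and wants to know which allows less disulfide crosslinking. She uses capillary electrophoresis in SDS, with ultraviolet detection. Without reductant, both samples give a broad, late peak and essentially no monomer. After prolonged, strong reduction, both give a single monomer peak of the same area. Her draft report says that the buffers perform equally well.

Ask yourselves what would happen to a chain tethered by one disulfide, and to another tethered by five. Both travel in that late peak. Break every bond, and both travel as monomer. A capillary has the same blind spot as a western blot. But break only some bonds, and the lightly tethered chain should escape first.

So here is what she does. She samples each buffer without reductant and immediately caps free thiols with N-ethylmaleimide, so that handling adds no disulfides. She splits each sample into SDS buffer at several β-mercaptoethanol concentrations, perhaps 0, 1, 4, 10 and 30% final. Those doses are unvalidated, and she must check with blanks and a standard that her instrument tolerates them. Why go so high? Because the 4% you learned to call fully reducing may do only part of the job on this much cysteine.

Next, and this matters greatly, she matches the reactions. They get the same protein concentration, final buffer, heating and waiting time before injection. Reduction can continue in the autosampler, so she staggers preparation and runs the two samples consecutively at each dose, with a blank to check carryover.

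For each trace, she divides oligomer area by the sum of monomer, dimer and oligomer areas, each corrected for migration time. She also watches total area, since very large material can go undetected, just as it does when you cut the wells off a gel.

She should see oligomer fall and monomer rise with dose, with any difference pointing the same way wherever both forms appear. She then fixes a dose that gives a clear mixture for her reference buffer and repeats with independently stored preparations.

If one buffer consistently leaves more oligomer, that protein is more resistant to reduction, which suggests heavier crosslinking. She has not counted bonds, and a new construct will need its own dose.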